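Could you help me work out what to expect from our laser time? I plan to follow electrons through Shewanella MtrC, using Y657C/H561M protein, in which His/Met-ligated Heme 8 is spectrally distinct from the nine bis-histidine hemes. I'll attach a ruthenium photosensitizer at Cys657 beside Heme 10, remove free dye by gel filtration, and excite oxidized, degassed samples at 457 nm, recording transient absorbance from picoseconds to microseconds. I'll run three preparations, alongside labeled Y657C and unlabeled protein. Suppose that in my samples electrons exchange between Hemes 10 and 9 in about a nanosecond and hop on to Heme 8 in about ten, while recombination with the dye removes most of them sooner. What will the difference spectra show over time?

The size of the Heme 8 signal depends on competition between recombination and onward transfer. If recombination effectively takes 1–2 ns and onward transfer 10 ns, roughly 10–15% of injected electrons arrive, and faster recombination would leave only a few percent. Reduced hemes have very strong Soret difference bands, so such a minority should be measurable with averaging, particularly once the larger early signal has gone.

The methionine substitution could disturb packing, but it would have to change heme spacing appreciably or disrupt the fold to alter this sequence. A single axial ligand swap among covalently anchored hemes is more likely to act locally, and the assumed rates already describe the mutant. Comparing early kinetics with labeled Y657C will test for disturbance around Hemes 10 and 9.

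The more substantial effect is energetic. Methionine ligation usually raises a heme's potential by a few hundred millivolts, making Heme 8 a trap. Each 60 mV slows escape relative to entry about tenfold. This helps detection, although the arrival rate and lifetime should not be assigned to wild-type protein. It also makes it worth checking that Heme 8 remains oxidized during repeated excitation.

The spectra should first show the excited dye's bleach near 450 nm, followed by reduced bis-histidine heme, with a loss near 410 nm and gains near 420 and 552 nm. Exchange between Hemes 10 and 9 will barely change that shape and will appear mainly in the decay kinetics. Most of the amplitude will vanish through recombination. Over a few to tens of nanoseconds, the small remainder will take on the distinct His/Met spectrum, which should persist into microseconds and possibly outlast the recording. Its rise may look faster than 10 ns because recombination also drains its precursor. Labeled Y657C should lack this spectral change, and unlabeled protein should show only picosecond heme relaxation.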